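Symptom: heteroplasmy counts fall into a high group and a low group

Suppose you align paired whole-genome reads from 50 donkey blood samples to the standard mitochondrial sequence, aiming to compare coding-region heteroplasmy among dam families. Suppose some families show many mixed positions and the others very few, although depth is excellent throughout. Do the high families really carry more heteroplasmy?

Likely cause: The high families probably belong to the clade that the reference does not represent. Donkey reads produce far more mixed sites against the other mitochondrial clade's reference than against their own. This happens in both directions and survives high depth, strict mapping quality and a 15% threshold, so the present counts justify neither a biological conclusion nor discarding samples.

Fix:

1. From the existing alignments, remove duplicates and quality-failed reads. Retain properly paired primary alignments with mapping quality above 30.
2. Call consensuses at minimum base quality 20 and depth 5, and assign clades with a coding-region tree.
3. Remap Clade A animals to MK982180 without changing any settings. Clade B animals stay on the standard NC_001788. This is the essential correction, and it greatly reduces mixed calls while leaving fewer missing positions.
4. Recount sites with a minor-base frequency of at least 0.15.

Expect the split to largely disappear. Examine any remaining high scorers individually, and compare the dam families using the new counts.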